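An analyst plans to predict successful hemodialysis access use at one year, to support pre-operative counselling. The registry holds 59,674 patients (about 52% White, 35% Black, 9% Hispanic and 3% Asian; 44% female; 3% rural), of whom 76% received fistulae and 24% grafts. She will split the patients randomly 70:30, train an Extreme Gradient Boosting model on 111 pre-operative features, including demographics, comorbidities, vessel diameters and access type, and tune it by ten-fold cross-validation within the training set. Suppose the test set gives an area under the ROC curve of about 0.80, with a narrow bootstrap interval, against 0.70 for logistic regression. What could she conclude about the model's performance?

The split gives about 41,800 training and 17,900 test patients. Unless success or failure is very rare, that supplies thousands of each outcome, ample for 111 features. The standard error of the test AUC should be roughly 0.004, against a gap of 0.10, and tuning never touches the test set.

One concern is that pooling could hide poor predictions in smaller groups. The test set holds roughly 6,300 Black patients, 7,900 women and 4,300 graft recipients, so these groups are well represented in both fitting and scoring. Hispanic patients number about 1,600, and Asian and rural patients about 540 each. Chance-level prediction in a 3% group would lower the overall AUC by only about 0.01 to 0.02, so it could go unnoticed. However, that would require vessel size and comorbidity to act very differently in those patients, which is unlikely. Modest differences are more plausible and would leave the overall comparison intact. She can check directly, with rough 95% margins of ±0.04 to ±0.05 in the smallest groups.

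A random split also puts the same centres and years on both sides. This may flatter performance at a new hospital, but it is a fair test for the registry population.

She can conclude that the model discriminates well in patients like these and clearly outperforms the logistic regression she fitted, ranking a successful access above an unsuccessful one about 80% of the time. Before quoting individual probabilities in counselling, she should check calibration, report subgroup results and validate on later or external patients.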